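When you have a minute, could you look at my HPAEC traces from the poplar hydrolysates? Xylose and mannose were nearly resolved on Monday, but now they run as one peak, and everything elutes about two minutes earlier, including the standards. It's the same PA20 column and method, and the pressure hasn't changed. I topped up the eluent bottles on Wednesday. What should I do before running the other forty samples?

From your description, my best bet is carbonate in the eluent after Wednesday's top-up. It builds up on the column, shortening retention and merging xylose and mannose without affecting pressure. Since the standards moved too, hold the forty samples and do the following:

1. Empty and rinse the bottles, including the water and column wash. Refill with fresh, degassed 18 megohm water, and make the hydroxide from 50% w/w NaOH solution, using 10.5 ml per litre for 200 mM. Pipette from the middle of the unshaken stock, and avoid pellets, which are coated in carbonate.
2. Blanket the bottles with helium or nitrogen, check that the caps seal, and prime every line.
3. Wash the column with 200 mM NaOH for about an hour at your usual flow, then equilibrate at starting conditions for at least 30 minutes.
4. Inject your standard mix three times. Carry on if Monday's separation is back and retention times agree within about 1 to 2%.

The next likeliest cause is that Wednesday's eluent was too strong, or that hydroxide went into the water bottle. Fresh eluents fix that too. A sudden shift that then held steady suggests a mixing error, whereas retention that kept shortening suggests carbonate.

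If peaks still come early, try a new bottle of NaOH stock, then run hand-mixed starting eluent from a single line. Recovery with the premix points to the proportioning valve. Otherwise, suspect fouling by sulfate or lignin-derived material from the hydrolysates. Run a standard without the guard, replace the guard if resolution returns, and fall back on the manual's stronger column cleanup if it doesn't.

As the pair was only nearly resolved on Monday, it's worth trying weaker hydroxide, around 2 mM, while checking that rhamnose and arabinose still separate.

For the batch, make enough eluent to finish without topping up. Give every run a 10 minute wash at 200 mM and an identical re-equilibration, and inject standards every eight to ten samples.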